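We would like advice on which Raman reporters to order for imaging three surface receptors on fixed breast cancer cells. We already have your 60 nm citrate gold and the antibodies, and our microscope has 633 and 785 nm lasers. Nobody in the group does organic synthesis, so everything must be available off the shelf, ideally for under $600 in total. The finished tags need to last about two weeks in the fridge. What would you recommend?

I'd order 4-mercaptobenzoic acid, DTNB (Ellman's reagent) and 4-mercaptobenzonitrile. All bind gold directly, with useful bands near 1,590, 1,335 and 2,225 cm⁻¹ respectively. Their ring bands overlap, so record each tag alone and unmix using whole spectra. Small packs, thiol-PEG and coupling reagents may just fit $600, but price the PEG and nitrile first. If you substitute another thiophenol, favour electron-withdrawing para groups, since donors such as methoxy, hydroxy and amino leave citrate gold with less charge and can aggregate it before the PEG goes on.

Start with about 1 µM reporter for ten minutes in dilute borate at pH 8.5, titrating each on small portions because some aggregate gold more readily. Before spinning, add 5 kDa thiol-PEG to 2 to 5 µM, roughly one part carboxyl to four parts methoxy, and leave for a few hours. Wash at about 2,000 g, couple antibodies with EDC/sulfo-NHS and block with BSA. Two weeks at 4 °C in 0.1% BSA is realistic; don't freeze them.

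Try 633 nm first, at around 1 mW or less, since it usually gives more signal from these particles. Use 785 nm if fluorescence interferes, checking that your detector still sees the nitrile band. If it doesn't, substitute 2-naphthalenethiol, which has a band near 1,380 cm⁻¹. For a scarce receptor, malachite green isothiocyanate is much brighter at 633 nm, though it will stretch the budget.

Pair the brightest tag with the least abundant receptor, and include isotype and receptor-negative controls.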